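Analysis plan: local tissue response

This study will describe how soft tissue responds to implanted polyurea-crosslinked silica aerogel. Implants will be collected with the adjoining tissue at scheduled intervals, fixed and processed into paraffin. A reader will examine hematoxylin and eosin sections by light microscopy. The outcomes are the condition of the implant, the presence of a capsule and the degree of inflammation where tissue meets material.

All sections will be cut at 5 µm, with spares, and placed on egg albumin-coated glass to retain the implant through staining and coverslipping. Poly-L-lysine, silane and Superfrost slides are excluded because the aerogel, though it tolerates embedding and cutting, readily separates from them early in staining. The resulting space can mimic resorption, and loss of attached cells can understate inflammation.

Because the evidence behind this choice is sparse, one study section and one section of unimplanted aerogel will precede the batch. Each will be examined before dewaxing and once coverslipped. Absence at the first examination will suggest a cutting or transfer problem, while loss afterward will indicate poor adhesion.

The reader will receive the coating details, the unimplanted control and a record of each implant's presence, size and condition at collection. An empty implant site will prompt a recut onto albumin. Failing that, only the surrounding tissue will be graded, with the site and any damaged interface entered as not assessable. Degradation will never be inferred from a space alone.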